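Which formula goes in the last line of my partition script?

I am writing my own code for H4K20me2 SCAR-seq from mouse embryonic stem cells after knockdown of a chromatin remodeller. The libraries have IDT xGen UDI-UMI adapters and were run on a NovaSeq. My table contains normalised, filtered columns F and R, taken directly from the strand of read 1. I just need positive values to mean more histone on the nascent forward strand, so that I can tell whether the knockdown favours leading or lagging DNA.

Ordinarily you would write (F − R)/(F + R), but that treats read 1 as the nascent strand, and your adapters are reported to deliver the complementary one. You would mistake lagging for leading without any warning. Write **(R − F)/(R + F)** instead, and do not flip anything again downstream.

This behaviour has been reported without a direct adapter comparison, so test it on a known sample made with your adapters and scored by your script. MCM2-2A H4K20me2 favours the leading strand and should be negative left of initiation zones and positive to their right.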